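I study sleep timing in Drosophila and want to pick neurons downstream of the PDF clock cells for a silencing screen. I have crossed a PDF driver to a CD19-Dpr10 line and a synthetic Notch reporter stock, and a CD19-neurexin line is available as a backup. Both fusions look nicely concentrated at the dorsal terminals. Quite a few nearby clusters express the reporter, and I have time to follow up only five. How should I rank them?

Hold off on ranking, because some clusters may receive no clock-cell synapses. Dpr10 and neurexin fusions can both label non-partners while looking well targeted, probably through ligand outside synapses. Agreement between your two lines would not settle it.

Obtain synaptobrevin and syndecan versions, and vet all four where mistakes are recognizable. Drive each in a single class of olfactory receptor neurons, with receptor confined to a broad set of projection neurons and a reporter that outlines dendrites. Tally the uniglomerular cells labeled in the wrong glomeruli, keeping multiglomerular cells out of that tally. Keep only ligands that label the right cells while errors stay at the no-driver level.

Take those back to the clock circuit and rank clusters by the fraction of hemispheres in which they appear. Synaptobrevin may be more consistent there, since syndecan can collect in cell bodies, reveal fewer targets and label the donors themselves. Experience differs between labs and circuits, so also check neighbors that electron microscopy shows to be unconnected. Your five remain candidates until their synapses are independently confirmed.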